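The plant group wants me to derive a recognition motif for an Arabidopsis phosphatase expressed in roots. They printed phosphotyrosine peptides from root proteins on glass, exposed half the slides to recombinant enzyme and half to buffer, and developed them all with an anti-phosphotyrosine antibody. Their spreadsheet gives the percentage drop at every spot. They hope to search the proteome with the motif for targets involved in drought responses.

A spot's brightness tells me how much antibody could bind there. It will drop if phosphate leaves, but also if protein covers the phosphate or a contaminant attacks the peptide. Each can depend on sequence, so a tidy motif might only describe where this enzyme sticks.

Before aligning anything, I want to know whether the drops require catalysis. I will request slides with a catalytic mutant at matched concentration, and with active enzyme plus either 100 µM orthovanadate or 600 µM soluble phosphopeptide. The additives should protect the signal, though both could do that by preventing binding. I will not simply subtract the mutant's hits, since it may trap real substrates.

The more direct checks are to probe for the enzyme on the spots and to strip treated and buffer slides before staining (6 M then 3 M urea, 20 minutes each, then water). Any signal that returns was only hidden.

Finally, I need HPLC time courses on soluble top hits, a random non-hit and a known substrate. The motif stays provisional until the hits yield product and the non-hit does not.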